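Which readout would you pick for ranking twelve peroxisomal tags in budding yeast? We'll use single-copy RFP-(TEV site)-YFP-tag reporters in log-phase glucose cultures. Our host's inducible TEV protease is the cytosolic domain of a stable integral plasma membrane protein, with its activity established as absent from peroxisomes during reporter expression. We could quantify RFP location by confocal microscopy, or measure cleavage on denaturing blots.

Any assay that equates escape from an enzyme with entry into a compartment depends on the enzyme staying out. Otherwise, cuts made after arrival make fast and slow cargo look similar. Soluble, untargeted TEV protease probably does accompany reporters into peroxisomes, which is why its users need to see where the released RFP ends up.

That requires a protease free to travel with its substrate. Yours is fixed in another membrane, and its exclusion is established with reporter present. A cleaved molecule therefore represents one caught before import, and imaging twelve strains would be extra work for the same ranking.

Use the blots. Choose one induction level that gives partial cleavage, and favour the tags that leave the largest share of reporter intact.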